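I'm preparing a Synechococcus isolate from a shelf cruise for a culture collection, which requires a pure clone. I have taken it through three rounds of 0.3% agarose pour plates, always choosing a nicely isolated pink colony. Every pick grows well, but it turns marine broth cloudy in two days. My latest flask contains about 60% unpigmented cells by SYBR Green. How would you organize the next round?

The telling detail is that isolated colonies keep coming out of very soft agarose with bacteria attached. Swimmers probably reach them through the gel, so a fourth round may end the same way. Those bacteria may also sustain your isolate, so supply that support from beneath a filter.

First, transfer repeatedly during exponential growth until heterotrophs fall below half of all cells, preferably below a tenth. Make your agarose with Pro99 seawater medium, fresh sulfite at 1 mM and bicarbonate at 6 mM. Seed it at 35°C with 100,000 helper cells per mL, using Alteromonas or a bacterium from your flask.

Once it sets, place a 0.2 µm polyethersulfone disc on top and promptly add twelve 10 µL droplets, using 125, 250 or 500 Synechococcus per mL. Above all, dry them completely, allowing 30–60 minutes in sterile airflow, so contaminants are stranded where they land.

After four to six weeks sealed in the light, about 1.25 colonies per spot at the lowest concentration supports single founders. Pick plenty, allowing for up to about half being contaminated, and repeat both purity tests before and after scale-up.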